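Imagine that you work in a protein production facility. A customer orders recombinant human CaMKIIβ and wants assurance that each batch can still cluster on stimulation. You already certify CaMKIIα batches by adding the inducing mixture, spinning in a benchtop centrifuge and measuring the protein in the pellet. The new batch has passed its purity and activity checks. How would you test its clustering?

The β isoform makes clusters that mostly fail to pellet at the 16,000 × g you use for α, probably because they are smaller or less tightly packed. You could throw away a good batch! So go to 100,000 × g, at 4 °C, twice. First spin the stock for 45 minutes to remove aggregates. Then, after induction, spin for 30 minutes to collect clusters. Ask whether a greater share of the protein pellets than in a non-induced tube. These settings aren't optimized, so compare both forces on your own material first.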